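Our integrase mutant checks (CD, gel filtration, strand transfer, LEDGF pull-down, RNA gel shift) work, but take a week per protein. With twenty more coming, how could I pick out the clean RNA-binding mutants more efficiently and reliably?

Screen for RNA and INI1 binding first, and save the full workup for the best few. The host protein INI1 shares RNA's C-terminal binding surface, which your checks would miss. Purify all twenty in parallel from 25 to 50 mL cultures, with nuclease and a 1 M NaCl wash, then run these in plates:

- Measure RNA affinity by fluorescence anisotropy with about 5 nM labelled TAR, keeping mutants at least fivefold weaker.
- Require near wild-type binding to INI1 residues 183 to 304 by subsaturating AlphaScreen. Possibly none will pass.
- Replace CD with thermal shift, flagging drops above about 3 °C.
- Test survivors by plate-based strand transfer and LEDGF AlphaScreen or HTRF.

Include wild type, R269A/K273A (impaired for both RNA and INI1) and catalytically dead D116N in each batch, and check that A260/280 is near 0.6. Without a polarization reader, gel shifts at three concentrations will do.

Confirm finalists from fresh preps, including gel filtration, because defective tetramer formation also weakens RNA binding.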